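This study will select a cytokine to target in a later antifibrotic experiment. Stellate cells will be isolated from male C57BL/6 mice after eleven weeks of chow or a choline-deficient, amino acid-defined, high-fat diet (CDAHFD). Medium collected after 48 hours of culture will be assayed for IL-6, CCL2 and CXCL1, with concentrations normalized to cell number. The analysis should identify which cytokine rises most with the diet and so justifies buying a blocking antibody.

CDAHFD stellate cell preparations made without antibiotics are consistently contaminated with bacteria, while chow preparations handled with equal care stay clean. This is known from a single facility, and we will plan for it in ours. Bacteria can stimulate cytokine release, so a straightforward ranking could select a response to contamination. Normalizing to cell number would not correct that.

Samples will therefore come from isolations with penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in all buffers following the antibiotic-free EGTA perfusion. Enzymes will be sterile-filtered and the line sterilized. Both diet groups will receive this treatment, as its influence on the cells remains unsettled.

Some contamination may persist. Cells will be examined at plating and daily until collection, and preparations showing bacteria will be excluded, with exclusions reported by diet. Passing inspection will not be described as proof of sterility.

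We will compare log-transformed secretion with each mouse as one replicate, and advance the cytokine with the largest increase among these identically treated preparations.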